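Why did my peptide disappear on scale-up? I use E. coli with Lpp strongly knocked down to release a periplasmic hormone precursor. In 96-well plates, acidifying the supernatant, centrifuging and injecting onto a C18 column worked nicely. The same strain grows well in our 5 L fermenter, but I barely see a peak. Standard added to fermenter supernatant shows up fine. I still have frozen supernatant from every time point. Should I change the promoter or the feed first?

Check the titer another way before changing either. Your sample preparation could be missing nearly all the product. Such cells shed outer membrane vesicles, which probably shelter peptide from acid extraction. Your added standard is free in solution, so it never faces that barrier. Success in plates doesn't clear the assay either, possibly because extra magnesium and calcium in fermenter medium stabilize vesicles.

Thaw supernatant that has not been acidified, filtered or ultracentrifuged, and heat it in SDS sample buffer. Load several dilutions on a Tricine gel with a purified peptide series and a preinduction sample. Stain with Coomassie and quantify the intact band within the standards' linear range. Micrograms in the band divided by microliters of original supernatant gives g/L.

Inject the same early, middle and late samples. If you get a clear band and little peak, report the gel estimate, confirming identity by immunoblot if unsure. Return to HPLC only when both agree within replicate error throughout. Enclosure is an inference from one peptide in one host, so let this comparison decide your case.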